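A pale halo surrounds each vein of an Arabidopsis leaf engineered to make a silencing RNA there. It supposedly measures movement from cell to cell. Yet mutants with impaired movement keep their halos, probably because sap and a second class of channel carry the RNA too. When several paths feed one signal, obstructing one leaves signal behind.

Let's take that into the tissue culture room.

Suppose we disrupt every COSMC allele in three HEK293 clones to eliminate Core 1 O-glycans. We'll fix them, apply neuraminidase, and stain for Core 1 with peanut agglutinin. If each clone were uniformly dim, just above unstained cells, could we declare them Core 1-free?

We have also obstructed one path, and our stain is as blind to origins as the halo. The path is COSMC's folding of the synthase C1GALT1. What corresponds to the sap? Probably COSMC2, a supposed pseudogene that seems to encode an inefficient reserve chaperone. The botanist would overlook a real defect, while we, trusting our sequencing, would overlook a real remainder.

So we can't make that declaration, because dim staining in these knockouts probably includes Core 1. Measure your background in a C1GALT1 knockout. Then remove COSMC2 from your clones, with guides and primers that tell the homologs apart, and see whether staining falls to that level. Until you have, write "strongly reduced".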